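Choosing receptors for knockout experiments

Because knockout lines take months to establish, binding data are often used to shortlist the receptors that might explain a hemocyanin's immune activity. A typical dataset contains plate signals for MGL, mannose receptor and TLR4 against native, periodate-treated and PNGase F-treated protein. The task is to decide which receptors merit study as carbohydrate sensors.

Ranking by percentage signal lost can discard a true lectin interaction, since neither treatment eliminates all sugar. Tabulate signed changes separately for each receptor. With galactose-rich hemocyanins, oxidation should lower mannose receptor and TLR4 binding yet raise weak MGL binding, which digestion tends to leave alone. Resistant inner residues may become reachable, although this is unconfirmed. Retain a receptor that gains if EDTA and competing sugar block the gain across a dose series. Then prioritize by native binding, because a ligand revealed by oxidation may contribute little in untreated protein.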